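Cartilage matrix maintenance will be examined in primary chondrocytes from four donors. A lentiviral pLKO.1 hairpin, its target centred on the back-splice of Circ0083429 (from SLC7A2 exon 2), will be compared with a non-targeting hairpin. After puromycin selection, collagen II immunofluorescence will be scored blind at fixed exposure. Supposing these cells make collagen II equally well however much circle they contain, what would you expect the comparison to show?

The comparison should show no consistent difference in collagen II staining. Donors may differ considerably from one another, but within each donor the two hairpins should give similar scores, even if the circle is efficiently depleted.

The main question is whether the hairpin would also silence linear SLC7A2, since the circle is made from one of its exons. That would require substantial pairing with the linear message. A target centred on the back-splice shares only about 10 or 11 consecutive bases with either end of the exon, which is generally too little for efficient cleavage. Any weaker repression would also have to alter collagen II to affect this readout, and nothing here suggests that it would.

Both groups undergo lentiviral transduction, puromycin selection and the same time in culture, so any resulting stress or dedifferentiation should lower staining in both. Fixed exposure and blind scoring keep the measurement comparable. With collagen II production independent of the circle, the four paired differences should scatter around zero.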